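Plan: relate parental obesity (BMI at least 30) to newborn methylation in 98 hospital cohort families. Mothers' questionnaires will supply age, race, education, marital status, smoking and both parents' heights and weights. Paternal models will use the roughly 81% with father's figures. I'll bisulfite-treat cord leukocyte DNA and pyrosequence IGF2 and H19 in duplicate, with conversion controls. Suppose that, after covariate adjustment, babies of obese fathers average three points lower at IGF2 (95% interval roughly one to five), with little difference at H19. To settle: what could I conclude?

A cord leukocyte arrives at delivery carrying IGF2 and H19 methylation patterns established early in development and copied through many divisions. It then experiences labour, clamping, cooling and perhaps hours in a collection tube. Its transcription may change within minutes, but it is scarcely dividing, and methylation at imprinted regions is stable over such waits. Extraction preserves the marks, and the controls check their conversion into a sequence difference. The state measured is therefore essentially the state at birth.

The cell's neighbours could matter, since leukocyte proportions vary and granulocytes deteriorate first during storage. However, imprinted methylation is broadly similar across blood lineages. As a rough illustration, a ten-point change in the share of a cell type that differs by ten methylation points moves the average by only one point. Explaining three points would need a larger imbalance that also tracked paternal obesity, which is unlikely.

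The father's size is known less directly, because the mother reports it. Errors will mostly misplace men near a BMI of 30, and she cannot know her baby's methylation, so they are more likely to blur a difference than create one. Missing figures leave about 79 families, a loss of precision already reflected in the interval. To manufacture the association, inclusion would have to depend on both paternal obesity and methylation beyond the adjusted social factors, and nothing here suggests that.

The supportable conclusion is that, among families with paternal data, mother-reported paternal obesity is associated with modestly lower IGF2 methylation in newborn cord leukocytes, by about three percentage points (95% interval roughly one to five) after adjustment. There is no clear association at H19, although a small one remains possible. This is consistent with a paternal influence before conception, but does not establish causation, transmission through sperm, or consequences for expression or health.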